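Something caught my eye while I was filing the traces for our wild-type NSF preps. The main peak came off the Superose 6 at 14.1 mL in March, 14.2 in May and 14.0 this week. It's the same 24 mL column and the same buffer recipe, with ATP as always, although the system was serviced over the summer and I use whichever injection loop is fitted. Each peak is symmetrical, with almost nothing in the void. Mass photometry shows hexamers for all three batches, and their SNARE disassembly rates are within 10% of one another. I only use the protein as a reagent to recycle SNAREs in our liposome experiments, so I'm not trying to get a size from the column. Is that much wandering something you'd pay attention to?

No, I'd carry on using all three batches. A spread of 0.2 mL is less than 1% of that column's volume, and there's no steady drift in one direction. Swapping loops could account for it alone, since a larger injection moves the peak centre later by roughly half the extra sample volume. Any tubing changed during the service could add a small offset too.

More to the point, you've already measured what matters for a recycling reagent. The peaks are symmetrical, there's almost no aggregate, mass photometry shows hexamers, and disassembly rates within 10% are good agreement for independent preps. There's no need to recalibrate or run anything extra. Just jot the loop size on each trace as you file it, and keep these three as your reference for a good NSF prep.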